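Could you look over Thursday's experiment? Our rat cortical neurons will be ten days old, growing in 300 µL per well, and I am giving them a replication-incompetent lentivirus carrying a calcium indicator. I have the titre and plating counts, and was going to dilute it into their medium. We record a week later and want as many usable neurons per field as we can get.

Include hyaluronidase on Thursday. Neurons that old have hyaluronan-rich surroundings that seem to hinder the vector, so simple dilution leaves some needlessly dark.

Make a fresh 90 U/mL solution of the bovine testicular enzyme in complete medium. Draw each well down to 200 µL minus the vector volume, then add 100 µL of warmed solution and your vector. Don't feed for at least 48 hours. The resulting 30 U/mL should improve coverage without measurably reducing survival. Because hyaluronan influences synapses, also record from vector-only wells, and cut back the enzyme if activity differs.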